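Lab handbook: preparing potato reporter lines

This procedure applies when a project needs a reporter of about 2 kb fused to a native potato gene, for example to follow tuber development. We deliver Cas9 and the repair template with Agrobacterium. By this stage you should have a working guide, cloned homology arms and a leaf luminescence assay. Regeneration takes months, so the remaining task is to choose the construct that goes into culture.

1. Assemble a promoterless donor and two U6 versions, one reading forward from outside the left arm and one reading backward from outside the right. Building only the intuitive left version can hide a severalfold benefit.
2. Retain U6 despite the long insert. Its intended job is to separate the donor strands, which short transcripts may accomplish.
3. Enclose each module, including any promoter, between guide sites so that it leaves the T-DNA intact.
4. Infiltrate leaves using an in-frame, intron-containing reporter and unchanged nuclease and guides. This makes the donor the only variable.
5. On day two, calculate each signal divided by the promoterless signal. Use at least three independent experiments, because infiltration varies.
6. Log any failure with its position and direction, so that nobody discards U6 after trying one end.
7. Culture the strongest design, since defaulting to the promoterless one risks recovering nothing. Without a screen, use right-end reverse, but treat that choice as unverified in potato.
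8. Sequence both junctions from flanking genomic DNA and check insert integrity and inheritance, because light alone does not prove targeting.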